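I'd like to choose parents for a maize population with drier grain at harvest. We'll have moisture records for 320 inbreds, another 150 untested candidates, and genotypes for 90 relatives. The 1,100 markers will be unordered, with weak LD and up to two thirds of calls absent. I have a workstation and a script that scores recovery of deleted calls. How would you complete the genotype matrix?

Notice that no single filled value will decide anything. Where a decision rests on many values combined, even very rough estimates can help, probably because each contributes a sliver of information. Your parents will be picked on genome-wide predictions, while your script asks about markers one by one. With weak LD it will likely return dismal scores, inviting you to use means and perhaps cross the wrong inbreds.

I would start with random forest regression, and keep it in contention even at a median R² near zero. Its lead over means is usually greatest in the gappiest data, where recovery is least impressive. Impute all 560 genotyped lines together, without moisture records, using 100 trees per marker and leaving dosages unrounded. Then compare it with means on shared, repeated folds, and choose parents using whichever better predicts held-out moisture.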